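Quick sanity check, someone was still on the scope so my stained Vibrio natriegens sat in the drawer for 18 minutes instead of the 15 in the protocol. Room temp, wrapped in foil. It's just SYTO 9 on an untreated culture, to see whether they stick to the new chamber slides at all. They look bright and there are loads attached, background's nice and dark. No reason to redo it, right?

Right, there's no reason to redo it. The 15 minutes is just enough time for SYTO 9 to get in, and three more in the dark at room temperature won't affect an attachment check. Bright cells on a dark background mean the stain worked, and they clearly stick to the slides. Save a few representative images, note the 18 minutes and carry on.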